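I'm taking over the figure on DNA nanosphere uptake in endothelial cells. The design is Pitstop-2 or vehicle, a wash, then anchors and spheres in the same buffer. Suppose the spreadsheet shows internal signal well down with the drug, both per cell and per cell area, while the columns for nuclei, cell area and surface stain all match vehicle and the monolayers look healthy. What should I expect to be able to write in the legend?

The natural first move is to divide treated internal signal by vehicle internal signal and call the decrease reduced entry. Is there anything here to stop me?

That reading gets into trouble when pretreatment also lowers the surface signal, as it can with DNA nanospheres on endothelial cells, even anchored ones. A dim interior might then reflect fewer particles available to enter, or fewer or smaller cells in view.

In this spreadsheet, though, the surface stain matches vehicle. So do cell number and area, and the cells are healthy. They have as much material on their membranes as the controls and still bring less inside. I have no lost binding to account for, so extra wells with adjusted particle doses would add nothing.

I'll calculate the percentage reduction as 100 × (1 − treated/vehicle), using internal signal per cell, and show the spread across replicates. The legend will say that Pitstop-2 reduced nanosphere entry, consistent with a contribution from clathrin-mediated endocytosis.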